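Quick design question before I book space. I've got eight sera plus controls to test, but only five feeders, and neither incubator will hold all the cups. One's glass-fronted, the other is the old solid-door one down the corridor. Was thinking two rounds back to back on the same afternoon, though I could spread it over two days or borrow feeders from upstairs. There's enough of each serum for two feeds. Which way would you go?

I'd do two rounds on the same afternoon, each with four sera and its own negative control. Use the second portion of serum to repeat everything with an independent culture, reshuffling which sera share a round.

Keep each round's five cups together in one incubator and compare each serum with that round's control. Any effect of timing or incubator then falls on the control too. For the repeat, move sera to the other incubator where the reshuffle allows. Log both incubators beforehand, aiming for about 26°C and 70 to 80% humidity for falciparum, and match the light cycles, since the solid-door one may need an LED on a timer.

Darkness around the feed can raise oocyst counts, at least in coluzzii, so the glass door could mean lighter infections. Keep all cups dark for three hours beforehand, under foil while feeding, and in identical opaque boxes for about 18 hours afterwards, checking temperature and humidity inside.

The main risk is gametocytes losing infectivity while they wait. Hold the culture at 37°C, prepare each round's meals just before use, and feed for 15 to 20 minutes. Have the tubes labelled and membranes ready, and rinse, dry and rewarm the feeders between rounds.

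Borrowing is better if the feeders match yours and your bath can keep them all at 37°C, or if you need a positive blocking control, which won't fit in those ten slots. You'd still want a negative control in each incubator. I'd only split the sera over two days if time forces it, because that adds culture variation and makes ranking them harder.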